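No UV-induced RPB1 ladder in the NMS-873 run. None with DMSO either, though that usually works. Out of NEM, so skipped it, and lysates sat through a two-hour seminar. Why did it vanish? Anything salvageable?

Deubiquitylases almost certainly stripped the ladder during those two hours without NEM. They work even on ice, and standard protease cocktails don't stop them. With the DMSO control blank too, the run says nothing about NMS-873.

Adding NEM now won't restore the chains. Any unlysed frozen cells or aliquots boiled straight away are worth running, and a saved chromatin pellet is a long shot. The lysates may still report total RPB1 levels, provided the band is intact.

For the repeat:

1. Get NEM and use it fresh at 10 to 20 mM, or substitute 10 to 20 mM iodoacetamide or chloroacetamide. With no inhibitor available, lyse directly in hot 1% SDS, heat for ten minutes, sonicate, and dilute tenfold into Triton buffer before any IP.
2. Run DMSO and NMS-873, each with and without UV. Keep your established conditions, or start with 5 to 10 µM inhibitor for an hour, 20 J/m² UVC and 30 to 60 minutes of recovery. Pretreatment can weaken induced ubiquitylation, probably by depleting free ubiquitin, though this may not hold for RPB1. If the ladder is weaker than with DMSO, check free ubiquitin and try adding NMS-873 straight after UV.
3. Boil a small portion of each sample immediately in sample buffer as a reference, and use a low percentage gel with wet transfer. If the promptly processed DMSO control still lacks a ladder, check the lamp output.

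When a seminar next gets in the way, snap freeze the washed cell pellets and lyse them afterwards.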